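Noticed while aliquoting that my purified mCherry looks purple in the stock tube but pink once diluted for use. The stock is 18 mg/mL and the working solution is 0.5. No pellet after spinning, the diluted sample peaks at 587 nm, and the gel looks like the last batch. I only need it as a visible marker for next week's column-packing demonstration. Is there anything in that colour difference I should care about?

No, that is normal for mCherry. The stock is 36 times more concentrated, so it absorbs nearly all the green and yellow light, leaving red and some blue, which looks purple. The dilute solution absorbs much less and looks pink. Your 587 nm peak, clean spin and unchanged gel all say the protein is fine.

Keep it dark at 4 °C for next week, or freeze the aliquots and thaw one on the day. Columns dilute the sample, so if 0.5 mg/mL looks faint from across the room, load 2 to 5 mg/mL.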